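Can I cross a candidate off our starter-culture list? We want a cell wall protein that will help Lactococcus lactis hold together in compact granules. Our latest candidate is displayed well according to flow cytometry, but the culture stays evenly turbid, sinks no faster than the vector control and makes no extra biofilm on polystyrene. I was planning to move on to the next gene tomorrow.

Keep it until you have tested how readily packed cells separate. Cells in a granule are pressed against their neighbors. Your settling test relies on chance encounters, and your biofilm test requires attachment to plastic, so a useful protein could fail both.

1. Adjust late exponential cultures of both strains to OD600 0.5 with growth medium.
2. Pellet 5 mL in identical 15 mL tubes for 5 minutes at 3,200 × g and 4 °C.
3. Keep the pellet undisturbed under its supernatant. Resuspending now would erase the difference you are seeking.
4. Roll at 33 rpm at room temperature, measuring the upper liquid's OD600 at 0, 30, 45, 60, 90 and 120 minutes.
5. Finally, resuspend everything and compare total OD to check for unequal growth or lysis.

Compare areas under the OD curves from at least three independent runs by ANOVA and Tukey's test. Less area means more resistance to dispersal. The method is not well validated across species, so tune the spin and timing until your control releases cells over several readings.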